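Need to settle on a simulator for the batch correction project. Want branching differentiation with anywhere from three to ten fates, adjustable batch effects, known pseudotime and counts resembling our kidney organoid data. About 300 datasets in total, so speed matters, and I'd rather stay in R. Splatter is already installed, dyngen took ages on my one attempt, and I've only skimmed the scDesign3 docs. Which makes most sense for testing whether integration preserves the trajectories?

I'd use Splatter for the 300 datasets, provided your larger trees pass the check in step 2. It is fast, stays in R, and lets you control topology and batch strength separately. However, its paths can fold back towards earlier ones as forks accumulate, creating shortcuts you could wrongly blame on integration. Its other weakness is realism, so I'd confirm the final ranking on a small scDesign3 set.

1. Run splatEstimate on raw counts from one good organoid batch, ideally a fairly uniform population. This fits the count properties, but you set the paths and batches yourself. About 2,000 to 5,000 genes and 200 to 300 cells per path is a reasonable start.

2. Use splatSimulatePaths, with path.from defining the tree and group.prob the cell proportions. Fates are the terminal paths, so ten fates need more than ten paths if there are intermediates. Start with de.prob around 0.1 to 0.2 and check that the branches are recoverable without batch effects. As a rough test, find the fraction of nearest-neighbour edges joining paths that share no branchpoint, in both normalised expression and PCA space. Trouble may start beyond about four forks, but set your own cutoff. Rank methods where such edges are rare and report the rest separately. For larger trees that fail, try PROSSTT (Python), checked the same way.

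3. Set batchCells for three batches, and try batch.facLoc and batch.facScale together at about 0.05, 0.15 and 0.3. Compare the separation with your real batches.

4. Build true pseudotime by adding the lengths of all ancestral paths to Step, which restarts on each path.

5. Generate a matching control with the same seed and batch.rmEffect = TRUE. Score pseudotime correlation within lineages, branch assignment and batch mixing against both that and the uncorrected data.

Five fate counts, three batch strengths, two composition designs and ten seeds give you 300. Make one design balanced, and in the other remove a fate or the late cells from one batch, because that is where overcorrection shows. Time one ten-fate run before launching everything.

Splatter's batch effects are gene-wise multipliers shared across cell types, which makes them fairly easy to correct. scDesign3 can model lineage-dependent effects and gene correlations from your organoids, but fitting is slower and its truth is the trajectory you supply. Fit it once and simulate 10 to 20 replicates. I'd only return to dyngen if you need regulatory dynamics or RNA velocity.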